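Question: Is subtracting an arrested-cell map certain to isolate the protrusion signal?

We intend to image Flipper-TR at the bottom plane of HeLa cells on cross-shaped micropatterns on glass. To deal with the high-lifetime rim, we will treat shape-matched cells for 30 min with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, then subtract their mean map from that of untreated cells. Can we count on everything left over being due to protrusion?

Keep the raw maps and inspect their inward profiles alongside the subtracted one. Subtraction is a suitable control for micropatterned cells, but some rim can remain, so a leftover peak at the outline does not establish protrusive tension.

In micropatterned HeLa, the 1–2 µm rim survives actin arrest, while blocking polymerization abolishes protrusions and flattens the longer gradients over non-adhesive areas. Those longer gradients are the signal to look for.

Align the treated and untreated maps to the pattern and confirm that their outlines match. Draw profiles at least 10 µm inward, including across the non-adhesive areas between the arms. Take the rim's width from the arrested cells, or exclude the outer 2 µm, and fit slopes only beyond it. This also sacrifices any real signal in the excluded strip.

If you later move to freely migrating cells, do not assume that subtraction transfers. Compare protruding, retracting and arrested edges there instead. For the patterned cells, leave any narrow residual out of your claim, and report an actin-dependent gradient where the longer slope is present untreated and lost after arrest.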